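# Terminal hM3Dq can weaken the pathway you mean to activate

Applying clozapine-N-oxide (CNO) to axon terminals that express the excitatory receptor hM3Dq can suppress evoked transmission. At rat ventromedial prefrontal inputs to the basolateral amygdala in slices, excitatory postsynaptic currents (EPSCs) fall by about a third. An intended activation experiment can therefore partly inhibit the pathway.

Results differ between labs, so anyone planning terminal activation should check the direction at their own synapse before committing a behavioral cohort. If you must choose today for this projection, plan on another activation method.

The likely reason for the suppression is that hM3Dq lowers glutamate release, although the downstream mechanism is unknown. Rundown of the response or a receptor-independent effect of CNO could also contribute.

**The check**

Record evoked EPSCs before and during CNO, interleaving hM3Dq and receptor-free slices with identical timing. Count only a rise confined to hM3Dq slices as activation, and if controls also change, run vehicle alone to separate rundown from off-target effects.

**Recording recipe**

1. Co-express channelrhodopsin and hM3Dq, allowing about six weeks. Prepare channelrhodopsin-only controls in the same projection.
2. In slices lacking the source cell bodies, record submaximal EPSCs of about 100 pA at −70 mV in picrotoxin. Deliver paired light pulses 50 ms apart every 30 seconds.
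3. Record five stable baseline minutes, apply 10 μM CNO, and average the final five minutes. Calculate percentage change as 100 × (CNO − baseline)/baseline.
4. Divide the second EPSC by the first to get the paired-pulse ratio. A smaller first EPSC with a higher ratio suggests reduced release.

**How far it holds**

The suppression occurs at ventromedial prefrontal inputs to basolateral amygdala principal neurons from alcohol-naive male Sprague Dawley rats, with optical stimulation at about 25°C in 2 mM calcium. Check before relying on either direction in other pathways or in vivo. Using hM3Dq to excite cell bodies remains sound, and terminal hM4Di inhibits as expected in the neighboring dorsomedial projection.

**What to do**

If transmission falls or stays flat, the first thing to try is optogenetic terminal stimulation, with activation of retrogradely targeted cell bodies as a fallback. Each needs its own validation and may recruit collaterals. In behavioral experiments, cross receptor expression with drug treatment and measure locomotion.

By default, measure first, and use terminal hM3Dq to activate a pathway only where it increases transmission.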